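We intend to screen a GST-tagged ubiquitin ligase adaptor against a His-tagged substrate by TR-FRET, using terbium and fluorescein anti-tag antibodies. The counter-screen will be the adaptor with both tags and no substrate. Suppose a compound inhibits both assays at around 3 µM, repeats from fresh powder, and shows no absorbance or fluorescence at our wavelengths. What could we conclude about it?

Most people would suspect an inner-filter effect or autofluorescence, but your clean spectra argue against both. The harder problem is that your counter-screen retains the intended target. Any such test has two ways to respond, through the reporting reagents or through the target itself, and its curve doesn't tell you which.

Your compound might obstruct an antibody, or it might bind the adaptor. Binders can suppress comparable GTPase controls, possibly because signal passes between GST-dimerised molecules that they rearrange. I would suspect that here too, in which case writing the compound off would cost you a real ligand.

You couldn't yet conclude that it is an artefact. Keep it, and titrate it against His-GST, with the same antibodies, buffer and protein concentration as the dual-tagged adaptor, after matching the latter to the primary signal. Inhibition near 3 µM would justify rejection. A flat curve would make it a candidate binder, though aggregation would remain possible, and the next step would be thermophoresis or SPR with GST-free adaptor.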